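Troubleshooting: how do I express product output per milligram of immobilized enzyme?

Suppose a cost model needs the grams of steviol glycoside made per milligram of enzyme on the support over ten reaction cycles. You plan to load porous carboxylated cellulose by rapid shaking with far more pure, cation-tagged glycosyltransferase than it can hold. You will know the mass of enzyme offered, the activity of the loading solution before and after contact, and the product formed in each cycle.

A large enzyme excess under rapid shaking leaves plenty of unbound protein, and with this support that protein is up to about 30% less active per milligram. Converting vanished activity into milligrams can therefore roughly double the bound mass and halve your output per milligram. Enzyme that survives shaking alone offers no reassurance, since that test omits the support.

To get the denominator, assay total protein in the feed (P₀) and in the spent solution plus rinses (P₁). Use buffer shaken with support as the blank, and make sure no precipitate is being counted as bound. Divide the summed product by (P₀ − P₁).

To document the loading, pair those measurements with the total activities, A₀ and A₁. If A₁/P₁ equals A₀/P₀, both routes give the same mass. If it is lower, quote protein yield, 1 − P₁/P₀, with the activity yield, 1 − A₁/A₀, marked as apparent. Give protein-based effectiveness as the fresh, rinsed support's activity, assayed under the same conditions, over [(P₀ − P₁) × A₀/P₀].

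Put the output per milligram of bound protein into the cost model, and name that basis.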